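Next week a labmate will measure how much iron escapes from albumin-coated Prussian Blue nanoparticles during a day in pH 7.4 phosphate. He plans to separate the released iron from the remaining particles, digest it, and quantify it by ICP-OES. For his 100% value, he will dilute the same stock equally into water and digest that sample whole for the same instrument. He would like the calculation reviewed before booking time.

The point worth examining is whether a sample made up in water can stand as the total for one made up in phosphate. That choice causes trouble when the readout is the particles' blue color. For roughly 40 nm cubes coated with human serum albumin, going from mildly acidic water to pH 7.4 phosphate weakens the absorption peak by about a fifth almost instantly, through an acid-base change. An absorbance assay therefore takes its reference in the buffer just after mixing.

His readout, however, is ICP-OES. It measures elemental iron, regardless of where the particles' absorption band lay or how strong it was before digestion. Equal dilutions of one stock contain the same total iron concentration in either liquid, so the water sample gives a valid denominator.

He should subtract the appropriate blanks, account for dilution during preparation, and calculate percent released as 100 × released iron / total iron in the water sample. The calculation is sound as proposed, and he can book the instrument.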